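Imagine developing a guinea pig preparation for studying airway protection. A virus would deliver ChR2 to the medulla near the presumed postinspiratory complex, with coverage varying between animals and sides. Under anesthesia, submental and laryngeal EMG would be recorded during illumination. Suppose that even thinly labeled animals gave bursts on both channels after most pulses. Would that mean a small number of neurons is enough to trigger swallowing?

A quick yes would confuse activity in two muscle groups with the sequence that makes a swallow. The proper test follows from how each signal is produced.

A swallow is a triggered motor program. The program sets the order, so submental activity peaks before laryngeal activity. Define L as laryngeal peak time minus submental peak time, and a swallow must have L > 0. The program also sets the duration, so a swallow outlasts a brief pulse and does not stretch with a longer one.

Activity that follows the stimulus need obey neither rule. Urethane-anesthetized mice with reduced, uneven ChR2 in the postinspiratory complex can give two-channel bursts with L < 0 that lengthen with the pulse. Whether guinea pigs do likewise needs checking in this preparation.

Two measurements therefore follow. Establish the normal peak order with water swallows and compare L for each light response. Then vary pulses from 40 to 200 ms and plot burst duration against them. Claim swallowing where L is positive and duration stays steady, and report reversed, lengthening bursts separately as ambiguous.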